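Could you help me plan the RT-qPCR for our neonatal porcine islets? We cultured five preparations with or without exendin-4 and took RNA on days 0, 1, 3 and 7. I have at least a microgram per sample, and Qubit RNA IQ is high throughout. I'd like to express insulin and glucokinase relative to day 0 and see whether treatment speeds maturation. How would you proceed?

Hold off on cDNA, because your baseline may be unusable. Until proven otherwise, assume days 0 and 1 have an RNA integrity number (RIN) of only 2 to 3. Acinar cells probably supply the RNase and are mostly gone by day 3, so improving RNA could pass for maturation. IQ can remain high even when amplification suffers badly.

Start by gathering your notes on acinar contamination, then put all samples through a Bioanalyzer. Aim for RIN of 7 or above, be wary between 5 and 7, and set aside anything lower. Integrity should match across days and treatments.

Next, plot unnormalized reference Ct against RIN at equal input to test that threshold. With perfect efficiency, each extra cycle means half the template, and normalization may not rescue unevenly degraded transcripts. The case against IQ is still small, so compare your scores with both measurements across the whole quality range.

If the early harvests fail, compare treatments from day 3 onward. Any essential early measurements should use short amplicons and be called exploratory. Report each day's RIN and what you excluded.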